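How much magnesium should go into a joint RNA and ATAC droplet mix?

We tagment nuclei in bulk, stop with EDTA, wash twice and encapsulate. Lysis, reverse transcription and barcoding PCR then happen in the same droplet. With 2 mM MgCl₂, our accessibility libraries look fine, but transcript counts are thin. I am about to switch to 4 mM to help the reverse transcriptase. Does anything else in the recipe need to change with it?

Use 4 mM, but add two things before encapsulation: 1 µM decoy duplex DNA that your primers cannot amplify, and 0.5 µM 3′-blocked oligonucleotide complementary to the Tn5 adapter. Both are final droplet concentrations.

Magnesium alone improves RNA recovery while lowering the ATAC fraction of reads in peaks (FRiP). The likely explanation is that Tn5 and free adapters outlast your washes, then cut and prime inside the droplet. The additives should bring FRiP near its 2 mM level without costing RNA. Confirm both outcomes on a split preparation at matched depth.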